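Dear student,

What does an unchanged total tell you about its parts?

A crawling nematode bends both to undulate and to turn. Around bursts of activity in one neuron, undulation strengthens as turning weakens, so overall bending barely moves. You see the response only by separating the two.

Or take a kinase that binds a sliver of an abundant protein complex. That sliver can lose much of one subunit while a blot of the whole pool looks the same. Whether through cancellation or dilution, totals can conceal substantial changes.

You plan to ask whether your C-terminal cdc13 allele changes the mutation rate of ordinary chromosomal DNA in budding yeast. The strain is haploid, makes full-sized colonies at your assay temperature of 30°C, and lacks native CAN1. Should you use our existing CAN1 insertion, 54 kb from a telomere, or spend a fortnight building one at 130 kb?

Colony size is your total. As with the kinase, the problem is dilution: thriving cells mask those with long resected ends. Those few can nevertheless produce most of the mutants at an exposed reporter, and you would attribute their high rate to the whole genome.

Build the 130 kb insertion. Even with normal growth, hypermutable single-stranded DNA can run more than 70 kb inward, raising mutation about fourfold near our existing site. The effect is gone by about 90 kb, though your allele's reach may differ. Make the same insertion in wild type, keep stocks at 23°C, grow at least twelve cultures each at 30°C, and select at 23°C.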